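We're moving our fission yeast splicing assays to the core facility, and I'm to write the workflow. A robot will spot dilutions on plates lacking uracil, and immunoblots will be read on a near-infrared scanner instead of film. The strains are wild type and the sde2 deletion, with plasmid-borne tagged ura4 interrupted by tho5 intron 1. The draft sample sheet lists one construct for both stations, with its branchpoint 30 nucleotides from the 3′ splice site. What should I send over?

Each station needs its own construct. The 30-nucleotide reporter suits the robot's plates, but wild type makes little protein from it, and changing the imager won't change what's in the extract. The 21-nucleotide version gives a clearer protein difference, although it lets both strains grow. For the setup run, I'll send both strains with spacings of 12, 21 and 30 through both stations. The routine sheet will then list 30 for spotting, 21 for scanning and for any first attempt at RT–PCR, and 12 as the detection control.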